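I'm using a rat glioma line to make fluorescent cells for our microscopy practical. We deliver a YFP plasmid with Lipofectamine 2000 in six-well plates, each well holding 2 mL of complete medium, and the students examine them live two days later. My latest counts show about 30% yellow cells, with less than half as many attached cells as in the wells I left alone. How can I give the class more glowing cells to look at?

Add the pan-caspase inhibitor Q-VD-OPh 20 minutes before your complexes, and leave it in until the class at 48 hours. Use 4 µL of a 50 mM DMSO stock per well for 100 µM, and maintain that concentration through any medium changes.

Your missing cells may well have undergone lipofection-induced apoptosis, which complete medium cannot reliably prevent and extra lipid may aggravate. Blocking caspases can leave many more cells alive and a higher percentage glowing.

Rehearse first, because the benefit is unproven in rat cells. Transfect triplicates with 0, 10, 30 and 100 µM inhibitor, all in 0.2% DMSO, and keep some wells untransfected. Gather detached and attached cells together, add a viability dye, and calculate total cells × live fraction × YFP-positive fraction of live cells. Choose the smallest dose giving the full gain, and verify that PARP cleavage drops.

Expect less improvement if the cells die independently of caspases, and use inhibitor-free cultures for any class exercise on cell death.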